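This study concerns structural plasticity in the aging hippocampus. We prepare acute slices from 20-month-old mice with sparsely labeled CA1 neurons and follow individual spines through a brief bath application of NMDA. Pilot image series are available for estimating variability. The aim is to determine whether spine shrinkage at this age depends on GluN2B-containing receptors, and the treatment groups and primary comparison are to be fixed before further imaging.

Spine fluorescence falls as volume is lost, and in young mice that loss is triggered by agonist occupying GluN2B, independently of channel current. Allosteric inhibition with Ro 25-6981 leaves this trigger working even when the synaptic response is halved, so it cannot rule out GluN2B.

Our primary contrast will therefore be vehicle versus 2 µM conantokin-G, a glutamate-site competitor, present for 40 minutes before acquisition and for the entire session. After 30 minutes of baseline, slices will receive 20 µM NMDA for 3 minutes. The outcome will be F/F₀ at 50–60 minutes, where F is integrated spine fluorescence corrected for background and overall brightness, and F₀ is its baseline mean. Each mouse will count once per condition, and sessions with fitted baseline drift above 7% will be excluded.

Because this approach is unverified in old tissue, controls will test whether D-APV blocks shrinkage and MK-801 spares it. Protection by the peptide will support GluN2B dependence, although its selectivity is incompletely known and it cannot distinguish pure GluN2B from mixed GluN2A/GluN2B assemblies.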